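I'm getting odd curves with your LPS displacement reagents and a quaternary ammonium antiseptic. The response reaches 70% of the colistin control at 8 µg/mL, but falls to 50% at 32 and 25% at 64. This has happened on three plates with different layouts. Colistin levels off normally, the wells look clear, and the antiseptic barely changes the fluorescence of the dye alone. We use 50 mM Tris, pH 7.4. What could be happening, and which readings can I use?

Most likely, the antiseptic forms mixed aggregates with LPS at higher concentrations, and these take up the displaced dye and quench it again. This can happen in clear wells and below the antiseptic's own critical micelle concentration, and your dye-only control would miss it because it lacks LPS. The other candidate is that the complexes settle or stick to the plastic, carrying dye with them.

To tell them apart:

1. Run twofold dilutions from 0.25 to 64 µg/mL at your usual LPS concentration and at three times that, each with its own controls. A downturn that moves to higher doses implicates LPS complexes.
2. Read at 5, 15 and 30 minutes, then remix and reread. Recovery on mixing suggests settling, so read earlier.
3. Duplicate a few wells in a nonbinding plate, and switch plates if the signal recovers.

Use the rising readings up to 8 µg/mL, provisionally until you see whether 16 is higher. Show the 32 and 64 points, but exclude them from the fit, since they don't demonstrate weaker binding. The 70% may not be a true plateau, so report the concentration that first reaches 50% of the colistin response rather than a conventional EC50.

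If you need evidence at higher doses, use a dye-free method such as isothermal titration calorimetry.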